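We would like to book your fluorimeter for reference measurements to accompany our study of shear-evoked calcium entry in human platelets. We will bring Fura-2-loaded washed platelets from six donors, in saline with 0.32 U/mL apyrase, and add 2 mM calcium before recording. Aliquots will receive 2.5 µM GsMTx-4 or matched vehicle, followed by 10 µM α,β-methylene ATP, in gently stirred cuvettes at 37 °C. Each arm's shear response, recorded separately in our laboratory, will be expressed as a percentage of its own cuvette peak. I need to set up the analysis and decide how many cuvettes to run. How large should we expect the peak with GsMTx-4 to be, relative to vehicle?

Should the two peaks match? The agonist opens P2X1, which is gated by ligand, while GsMTx-4 is used against mechanosensitive channels. On that basis I would expect about 100% of vehicle. But I need to check what each addition does in the cuvette.

Could the apyrase interfere? It protects P2X1 from desensitization by released ATP, and the agonist resists hydrolysis. Both arms share it, along with the calcium and dye. Could stirring open mechanosensitive channels? Gentle stirring should contribute little to such a fast agonist peak.

What about the peptide itself? It is amphipathic and works by settling into the outer leaflet of the membrane. That changes lipid packing around many proteins, so its selectivity is limited. Would P2X1 notice? I think it could. Its function depends strongly on its lipid surroundings, and removing cholesterol suppresses it. At 2.5 µM, with no albumin mentioned to bind the peptide, I cannot dismiss partial inhibition.

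What would that do to the analysis? The treated arm would be divided by a smaller number. If the shear response and the reference both halved, the normalized result would show no effect at all. Real inhibition would be hidden.

So I expect a smaller peak with GsMTx-4, and I would plan for roughly half of vehicle. I am moderately confident of the direction, but the size is only a planning guess. Express both shear arms against the same donor's vehicle peak, and report the treated peak as a separate result. Run three cuvettes per arm per donor, alternating the arms because P2X1 responses drift with time. That makes 36 cuvettes, analyzed as six donor pairs.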